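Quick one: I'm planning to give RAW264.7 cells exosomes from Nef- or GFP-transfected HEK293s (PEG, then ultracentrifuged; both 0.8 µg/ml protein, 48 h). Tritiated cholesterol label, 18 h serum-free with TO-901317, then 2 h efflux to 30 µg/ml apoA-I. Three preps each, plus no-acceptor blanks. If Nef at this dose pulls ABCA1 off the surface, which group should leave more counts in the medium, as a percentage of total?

Efflux to lipid-free apoA-I depends mainly on ABCA1 at the plasma membrane. TO-901317 raises ABCA1 expression through LXR in both groups, giving you a good signal, and over two hours the export should track how much transporter is at the surface.

One concern is that the vesicles themselves, or residual PEG and transfection material, could shift efflux by delivering lipid or activating the macrophages. But your GFP exosomes come from the same cells, by the same transfection and isolation, at the same protein dose, so those effects should be largely shared. To reverse the result, the GFP preps would have to suppress efflux more than the Nef preps do with Nef's action included. Nothing here suggests that, and 0.8 µg/ml is a modest load. A shared shift would matter only if you treated the GFP value as that of untreated cells.

The other question is whether 18 hours of LXR stimulation could replenish ABCA1 and mask the effect, particularly if the exosomes have been removed by then. That could narrow the gap. However, the agonist acts on transcription, whereas Nef acts on the protein's localisation and turnover, so extra synthesis doesn't simply bypass it. As long as surface ABCA1 is reduced during the efflux period, as you are supposing, the direction holds.

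The GFP-exosome group should leave the higher percentage of counts in the medium, and the Nef group the lower. Calculate medium counts divided by medium plus cell counts, which allows for differences in cell number and label uptake, then subtract each group's own no-acceptor blank. As a rough guide, expect a few percent apoA-I-specific efflux in the GFP group and a partial reduction with Nef, with similar, low blanks in both.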